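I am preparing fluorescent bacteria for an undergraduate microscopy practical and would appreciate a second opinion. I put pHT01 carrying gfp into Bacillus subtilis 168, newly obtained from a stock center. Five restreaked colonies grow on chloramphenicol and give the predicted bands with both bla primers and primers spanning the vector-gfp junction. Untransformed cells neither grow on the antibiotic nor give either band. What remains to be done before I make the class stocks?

Selection followed by colony PCR is the standard confirmation, and its weakness is that it detects a sequence without locating it. That matters when the host already shares substantial DNA with the vector. WB800 and WB800N, for example, have a chromosomal pBR322 derivative bearing bla, the ColE1 origin, and tetA and cat sequences. In those strains, backbone primers amplify host DNA, and recombination can produce resistant cells without free plasmid.

You are using 168, which has no such insertion, and your untransformed control behaves accordingly. You can accept these five as transformants and carry on.

1. Grow two of the clones in medium containing chloramphenicol.
2. Freeze glycerol stocks of both, keeping one as a spare.
3. Induce a small culture with IPTG and view it on the classroom microscopes beside untransformed cells, so that you can choose the induction time and exposure.
4. Streak fresh selective plates from the stock shortly before the practical.

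Your existing evidence is enough for this purpose, and you do not need to add plasmid recovery or genome sequencing.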